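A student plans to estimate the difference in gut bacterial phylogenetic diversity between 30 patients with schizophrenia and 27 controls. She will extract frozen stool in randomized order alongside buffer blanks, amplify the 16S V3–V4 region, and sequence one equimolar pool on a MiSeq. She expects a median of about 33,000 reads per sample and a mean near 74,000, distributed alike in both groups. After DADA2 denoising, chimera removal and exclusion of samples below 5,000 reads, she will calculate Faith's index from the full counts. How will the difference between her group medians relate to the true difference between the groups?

Faith's index was developed for conservation work on plants and animals, where one could draw up a reasonably complete species list. It sums the branches connecting everything present, so it relies on absences being real, or at least on comparable search effort. Stool sequencing meets that condition only approximately. There is a long tail of rare lineages, and a mean depth more than twice the median tells us that some samples will be searched far harder than others.

The obvious concern is that deeper samples will score higher and manufacture a group difference. For a systematic effect, though, depth must track diagnosis, and here it is distributed alike in both groups, with extraction randomized and a single sequencing pool. The very deep samples also have little leverage on a median. Uneven depth will add scatter, and a chance imbalance could matter for a small effect, but it favours neither group.

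The other concern is incomplete detection in both groups. At around 33,000 reads, a lineage at 0.1% yields about 33 reads and one at 0.01% about three, so the detection limit lies roughly in that lower region. Many missed variants are close relatives of detected ones and add little branch length. This would overturn the comparison only if the real difference lay mainly in very rare, distantly related lineages, and nothing here suggests that. Stool's high biomass also makes reagent contaminants a minor contributor.

I would expect her difference in medians to be a reasonable, somewhat noisy estimate of the true difference, with no systematic tilt towards either group from read depth. Both medians will fall below complete diversity, and the gap may be modestly compressed, but a substantial difference should keep its direction. She should describe it as diversity detectable at this depth, and can confirm its stability by repeating the calculation on rarefied counts.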